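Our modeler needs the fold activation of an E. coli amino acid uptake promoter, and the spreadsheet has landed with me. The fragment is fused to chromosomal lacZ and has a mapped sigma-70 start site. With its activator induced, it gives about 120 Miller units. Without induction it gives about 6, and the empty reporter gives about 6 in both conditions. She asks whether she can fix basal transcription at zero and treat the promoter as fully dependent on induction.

Her ratio depends almost entirely on the denominator. A few units of background hardly affect 120, but they decide everything about 6.

Subtracting the empty reporter gives zero basal activity and an infinite ratio. However, that strain lacks the fragment, and the fragment may itself lower background by cutting read-through or altering the message. Supposing its true background were 3, activation would be 117/3, or about 40-fold. Supposing it were 5, activation would be 115-fold. The spreadsheet fits both, and further replicates of these strains cannot choose between them.

So I have to measure background with the fragment present.

1. I will use the mapped start to place the −10 element, then search both strands for other candidates, including divergent ones sharing that region.
2. I will replace the −11 A with T in each, preserving the activator site, fragment length and cloning junctions.
3. Should more than one face lacZ, I will make individual mutants and a complete knockout. Only the complete knockout counts as background, because losing one promoter can free another from interference.
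4. I will run intact, mutant and empty strains together in the same host and medium, with and without inducer.
5. In each condition, I will subtract the knockout mean from the intact mean, with SE = √(SE₁² + SE₂²) for independent cultures. Fold activation is the induced difference divided by the uninduced difference.

If mutation reproducibly lowers the uninduced reading, basal transcription is real and belongs in her model. I would check for an in vitro transcript of the right size that is lost in the mutant, although the yield may be poor. If the uninduced difference cannot be told from zero, I will report no basal activity detected from those elements and give only a lower bound on the ratio.

Another fragment's background will not do, since the shift may differ in size and direction. Meanwhile I will tell her that the basal rate is unresolved and should stay a free parameter.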